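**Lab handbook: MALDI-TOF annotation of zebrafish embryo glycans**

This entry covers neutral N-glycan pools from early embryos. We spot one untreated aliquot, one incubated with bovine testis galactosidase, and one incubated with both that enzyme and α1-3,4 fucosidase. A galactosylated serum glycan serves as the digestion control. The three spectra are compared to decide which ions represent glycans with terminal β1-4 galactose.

Zebrafish glycans capped with Galβ1-4Gal can keep their mass through both digests, because the cap resists bovine galactosidase and blocks the fucosidase.

1. Mark unchanged ions "resistant, unresolved," since the serum control tests only galactose on GlcNAc.
2. Flag hexoses exceeding three mannoses plus one galactose per antenna, as these may be caps.
3. Fragment flagged ions, because Hex2HexNAc1dHex1 supports a capped antenna.
4. Confirm with a β1-4-specific enzyme validated on Galβ1-4Gal, or independent structural analysis, because mass cannot give linkage.
5. Enter "absent" only after positive exclusion, since resistance alone fits either answer.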